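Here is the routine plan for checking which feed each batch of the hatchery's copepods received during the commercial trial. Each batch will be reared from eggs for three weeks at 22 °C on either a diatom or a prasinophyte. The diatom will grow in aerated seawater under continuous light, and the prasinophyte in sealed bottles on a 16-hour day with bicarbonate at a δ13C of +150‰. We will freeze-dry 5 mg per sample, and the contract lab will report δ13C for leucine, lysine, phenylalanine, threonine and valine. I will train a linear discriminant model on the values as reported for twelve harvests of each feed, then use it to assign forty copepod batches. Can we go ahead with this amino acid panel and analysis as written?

The first thing to ask is whether we can use the values as reported. Amino acid fingerprinting usually centres each sample on its own mean, because growth conditions shift all the values together, and our two algae differ in lighting and carbon supply as well as taxonomy. But we only need to know which feed a batch ate, and we have deliberately labelled one. Bicarbonate at +150‰ should lift the prasinophyte far above the diatom, so centring would discard our best signal.

Could the label be too weak or variable? Ordinary seawater carbon will dilute it, and drawdown in the bottles will vary between harvests. However, sealing limits exchange with air, and drawdown tends to make the cells heavier still. With bicarbonate as a substantial carbon source, we should have a gap of many tens of per mil, and twelve harvests per feed will show its spread.

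Could it fail to reach the copepods? All five amino acids are essential, so their carbon skeletons pass from food to animal with little isotopic change. Three weeks of growth from eggs leaves negligible maternal carbon. Microbial synthesis or analytical offsets might move the values somewhat, but are unlikely to bridge such a gap. That also makes it reasonable to train on algae and assign animals.

As for the model, the five values will be correlated and the labelled feed may be more variable. That could make the coefficients and posterior probabilities imprecise, but should hardly affect assignments between widely separated groups. Each batch receives one feed, so we have no mixtures to resolve.

We can go ahead with the panel and analysis as written. I am confident the forty batches will fall into two clear groups, with the prasinophyte-fed animals much richer in carbon-13.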